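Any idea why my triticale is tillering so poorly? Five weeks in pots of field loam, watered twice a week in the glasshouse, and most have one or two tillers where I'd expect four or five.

My best bet is nitrogen shortage, possibly with low phosphorus. A potful of field loam runs out quickly unless fed, and tillers are among the first things a cereal gives up. In order of likelihood, I'd check these:

- Hungry plants have pale older leaves, or dull, purplish ones if phosphorus is short. Give a complete feed at 150 to 200 mg N per litre twice a week.
- Twice-weekly watering may leave dry spells. Even mild drying can harden loam enough to impede roots, which may cut tillering despite feeding. If pots are very light beforehand, or the soil is hard to push a skewer into, water every day or two.
- Warm, dim conditions give lanky plants, while long days hurry spring types past tillering. Aim for 18 °C days, 12 °C nights and 12 to 14 hours of bright light, with one plant per 2 litre pot.
- Field loam often slumps and stays airless. Tip out a pot and look for dense, wet soil with shallow or brown roots. If so, empty any saucers and let it drain.

The quickest test is to feed half the pots and water everything as needed. New tillers on the fed plants within two weeks point to nutrition.

Feel the base of the main stem, too. If there is already a node, tillering is largely over, and I'd resow in two parts loam to one part perlite with 3 to 4 g per litre of controlled-release fertiliser.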